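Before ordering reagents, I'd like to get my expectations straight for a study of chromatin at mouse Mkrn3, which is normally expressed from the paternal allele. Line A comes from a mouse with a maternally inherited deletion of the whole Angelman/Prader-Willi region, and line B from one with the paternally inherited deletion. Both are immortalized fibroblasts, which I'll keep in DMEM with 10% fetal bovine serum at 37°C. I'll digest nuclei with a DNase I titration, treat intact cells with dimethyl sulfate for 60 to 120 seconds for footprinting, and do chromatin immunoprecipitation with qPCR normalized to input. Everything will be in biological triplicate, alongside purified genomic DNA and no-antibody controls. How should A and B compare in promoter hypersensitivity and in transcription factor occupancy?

Let's first draw what each line has left. A lost the maternal region, so it carries only the paternal, normally active Mkrn3. B lost the paternal region, so it carries only the maternal, methylated and silent copy. Each has one copy, which makes the input-normalized comparison fair.

Could immortalization and culture have scrambled those states? Methylation can drift in cultured cells, but to lose the contrast we would need the maternal promoter to open, or the paternal one to close, in a large share of the population. Established imprints in this region are generally well maintained in somatic cells, and fibroblasts do not undergo germline erasure. Partial drift is more likely to narrow the difference than abolish it. Since triplicates of one line share its history, a quick Mkrn3 RT-PCR and promoter bisulfite check is a reasonable confirmation.

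We might also wonder whether fibroblasts express Mkrn3 strongly enough. Modest expression could mean weaker signals, but an open promoter with bound factors does not require abundant transcript, so we would not expect the direction to change.

We should therefore expect a DNase I hypersensitive promoter in A and little or no hypersensitivity in B. Dimethyl sulfate should reveal protected or enhanced guanines at occupied motifs in A, while B should look much like purified DNA. Immunoprecipitation of factors that bind this promoter should give clear enrichment in A, with B near the no-antibody background.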